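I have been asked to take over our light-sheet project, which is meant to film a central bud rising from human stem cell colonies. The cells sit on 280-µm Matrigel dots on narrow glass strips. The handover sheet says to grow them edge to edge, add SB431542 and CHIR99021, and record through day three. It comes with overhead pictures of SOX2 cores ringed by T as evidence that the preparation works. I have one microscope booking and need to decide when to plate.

Those pictures cannot tell me whether anything budded. Colonies induced at confluence mostly become domes, and domes usually stain just like that. I will time the plating so that I can add the compounds while most dots are at least about half covered, with some matrix still bare. If they fill first, I will replate with fewer cells.

That window rests mainly on qualitative experience with one line. Before the booking, I will induce one partly covered strip and one full strip, then check side views for a bud above a flat base.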